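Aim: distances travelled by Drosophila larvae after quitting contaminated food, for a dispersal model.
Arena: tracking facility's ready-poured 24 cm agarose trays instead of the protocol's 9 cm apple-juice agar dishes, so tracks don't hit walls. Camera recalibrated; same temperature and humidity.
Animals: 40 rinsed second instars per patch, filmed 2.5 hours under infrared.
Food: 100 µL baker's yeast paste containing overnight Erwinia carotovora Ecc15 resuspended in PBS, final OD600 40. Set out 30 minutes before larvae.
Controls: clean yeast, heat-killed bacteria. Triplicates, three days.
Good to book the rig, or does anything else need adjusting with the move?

The new trays change what the larvae crawl on as well as how far they can go. Apple-juice agar offers sugar, acidity and fruit odour everywhere outside the patch, whereas plain agarose, which I take these trays to contain, offers essentially nothing to eat.

Imagine you get long tracks leading away from the Ecc15 paste. They could show dispersal from contamination, but larvae on a barren surface also keep searching because they are hungry. Heat-killed bacteria and clean yeast would tell you whether live bacteria prompt departure, yet if few control larvae leave, they say little about what sets the distance afterwards. Your model could end up with a parameter that mostly describes food searching on agarose.

Now imagine hardly any larvae leave, or they leave and promptly return. You might blame a weak culture, when the patch is simply the only food available and staying has become the better option. The paste also loses its supply of sugar from below, which could alter what the yeast and bacteria produce during the half hour beforehand and the filming. I can't say how large these effects would be, but all three treatments could look alike without the controls revealing why, and repeating over three days would just reproduce the problem.

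The other features of the move worry me less. Recalibration takes care of the distance scale, matched temperature and humidity make extra drying unlikely, and infrared avoids driving larvae away with visible light. Walls remain a risk, however. A central patch is only about 12 cm from the edge, which a steadily crawling second instar can cover well within 2.5 hours, so an apparent upper limit to dispersal could just be the tray.

Book the rig, but ask for empty 24 cm trays and pour the protocol's apple-juice agar into them, which keeps the extra room along with the conditions the behaviour was established under. In the analysis, end any track at its first wall contact and treat that distance as a lower bound.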